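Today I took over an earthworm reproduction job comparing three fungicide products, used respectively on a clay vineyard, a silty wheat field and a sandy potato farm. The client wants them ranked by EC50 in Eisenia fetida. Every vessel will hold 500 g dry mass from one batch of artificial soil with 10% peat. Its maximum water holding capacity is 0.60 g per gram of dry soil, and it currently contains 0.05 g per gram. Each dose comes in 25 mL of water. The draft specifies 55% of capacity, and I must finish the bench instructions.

Clay, silt and sand make me stop and think about moisture. A shared percentage of capacity misleads when worms live in different natural soils, because fine pores hold much of their water tightly. A fine soil can be too dry for breeding even at 60%. In that case I would measure retention curves and match suction at about pF 1.6.

But those farms are only where the products get used. All my worms will live in the same batch of artificial soil, so equal water content and equal packing give equal suction. The usual 40–60% suits this material. I'll keep 55%, and the instructions can be as follows.

1. I calculate the target water content as 0.55 × 0.60, which is 0.33 g per gram of dry soil. Each vessel therefore needs 165 g of water in total.

2. I weigh out 525 g of the stored soil per vessel. This supplies 500 g of dry soil and 25 g of water, leaving 140 g to add.

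3. I mix in the 25 mL of dosing solution while the soil is still fairly dry. Controls receive 25 mL of plain water and the same mixing.

4. I fill all vessels alike and add the remaining 115 g of water to each separately. I avoid stirring afterward, since that compacts wet soil.

5. After two days, I dry samples from spare vessels without worms to check water content. It should lie within 10% of the target, or about 0.30–0.36 g per gram.

6. I add ten adults per test vessel, record the weights, and replace evaporated water during the test, allowing for added food.

7. At the end, I confirm that the controls meet the validity criteria, fit juvenile counts against concentration, and compare the three EC50 values with their confidence intervals.

The draft's moisture setting can stand as written.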